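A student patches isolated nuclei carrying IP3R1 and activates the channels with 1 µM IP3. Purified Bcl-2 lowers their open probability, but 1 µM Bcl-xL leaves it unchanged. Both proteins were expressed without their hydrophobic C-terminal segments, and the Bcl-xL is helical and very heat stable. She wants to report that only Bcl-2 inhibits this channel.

**Does the Bcl-2 control justify her conclusion?**
No. Purified Bcl-2 inhibits without its membrane anchor, whereas Bcl-xL can lose its effect. One relative cannot validate another's truncation.

**Doesn't stability show that her protein works?**
No. Anchorless Bcl-xL can be more stable than full-length protein yet inactive at the same dose.

**What should she do next?**
She should purify residues 1–233 and confirm the tail by intact mass, since bacteria can clip it. After checking that this protein blocks Bax-driven dye release from liposomes, she should patch with both forms side by side.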